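A model must put all of its signal somewhere, so whatever you leave out gets credited to something you kept.

In brain perfusion MRI, magnetically labelled blood water is usually divided between grey and white matter. Some actually enters cerebrospinal fluid. With no fluid term, the fit awards that signal mostly to grey matter, overstating its blood flow.

Air chemists divide soot and smoke among sources using marker compounds. Omit gas combustion, and garbage burning can grow substantially while the fit barely changes, probably because it inherits markers that gas supplied. Both lists of contributors were too short.

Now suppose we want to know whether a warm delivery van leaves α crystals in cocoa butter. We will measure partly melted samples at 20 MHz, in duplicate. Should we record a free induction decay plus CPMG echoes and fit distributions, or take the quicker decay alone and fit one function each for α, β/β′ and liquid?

The quick option has a short list too, and its leftovers need a home. Its lone damped sinc probably misses some β/β′ signal, our equivalent of the fluid or gas, and the α Gaussian takes the credit. We could blame the van for crystals that never formed.

Choose the first way, because one function per phase can invent enough α to misidentify the main polymorph. Record about 100 µs before the echoes, and fit non-negative amplitudes. Here one added term isn't the whole remedy. Confine α Gaussians to 11–13 µs, give β/β′ a range of sincs plus 17–45 µs exponentials, and include semisolid from 50 µs to 2 ms, with liquid beyond. This agrees much better with diffraction, which should still confirm representative samples.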